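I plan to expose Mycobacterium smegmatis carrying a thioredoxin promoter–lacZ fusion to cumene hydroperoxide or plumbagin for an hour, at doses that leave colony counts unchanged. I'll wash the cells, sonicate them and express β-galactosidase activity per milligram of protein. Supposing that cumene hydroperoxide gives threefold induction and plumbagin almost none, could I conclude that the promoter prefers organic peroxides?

**Best answer**

Most people would ask whether plumbagin simply kills the cells, but your colony counts cover that.

I'd be more concerned that you are judging one event by a later performance, carried out under the treatment. Whenever a treatment weakens that performance, the original event looks smaller than it was. Mice lacking alpha-synuclein, for instance, can walk worse after spinal injury despite keeping more nerve fibres, probably because the surviving circuits get too little dopamine drive.

Your event is transcription, and the performance is making an enzyme that still works. A promoter responding vigorously to plumbagin could yield little colour, and you would credit it with a preference that it doesn't have.

So no, that result wouldn't be enough. Oxidants can depress β-galactosidase activity itself, probably by inactivating the protein and perhaps by hindering translation, and the shortfall can differ between agents. Living cells can contain inactive enzyme, washing won't restore it, and solvent or promoterless controls won't expose it.

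Compare the agents by quantitative RT-PCR of lacZ and the native transcript, checking that your reference stays steady. Before believing any enzyme figures, incubate extract from untreated cells with each dose for an hour, and treat a constitutive fusion too, measuring both activity and mRNA. Neither test should show a loss of activity beyond replicate scatter.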